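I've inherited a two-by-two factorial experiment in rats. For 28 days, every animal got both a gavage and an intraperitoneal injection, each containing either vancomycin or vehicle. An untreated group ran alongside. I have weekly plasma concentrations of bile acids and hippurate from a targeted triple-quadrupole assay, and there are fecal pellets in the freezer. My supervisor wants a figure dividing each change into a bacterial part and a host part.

The design invites me to label the gavage factor "bacteria" and the injection factor "host". But it only separates routes. Repeated intraperitoneal vancomycin can depress secondary bile acids and hippurate even though it leaves mostly in urine, so both factors may act on bacteria.

I'll code the combinations as separate treatments and model log10(concentration / same-day untreated median), with treatment and day fixed and rat random. After contrasting each drug group with double vehicle, I'll run Ward clustering on the responsive analytes' t-values.

Should injection alone resemble gavage alone, with several secondary bile acids down week after week, my figure will show route effects only. Treating the injection effect as the host's share could shrink the bacterial share falsely.

Taurocholate may climb only with gavage. That rise is a more selective sign of gut exposure, but its absence clears nothing. Hippurate also depends on the host, so I need kidney injury markers.

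Passage into the gut is still an inference, so I'll send pellets from every group for drug assay and sequencing.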